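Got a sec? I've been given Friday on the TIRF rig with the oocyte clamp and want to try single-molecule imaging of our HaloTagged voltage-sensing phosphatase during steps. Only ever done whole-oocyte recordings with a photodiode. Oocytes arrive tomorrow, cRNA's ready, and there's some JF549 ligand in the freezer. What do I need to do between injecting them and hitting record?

Aim for sparse labelling and clean, bare membrane on cushioned glass.

- Inject a range, say 0.1, 1 and 10 ng, and allow two to three days at 18 °C.
- On Friday, label with about 1 nM JF549 HaloTag ligand for 15 to 30 minutes, then wash repeatedly for an hour. Include uninjected controls.
- Meanwhile, coat clean #1.5 coverslips for 30 minutes with polyethylenimine (molecular weight 750,000, about 8.6 mg/mL in saline). Rinse well and keep wet. Membrane seals against bare glass and clamps slowly, whereas this cushion leaves a conductive gap thin enough for TIRF.
- Shrink oocytes in hypertonic solution, peel off the vitelline envelope, and settle dark side down on the cushion for ten minutes. Practise beforehand, and keep peeled cells submerged.
- Impale, refocus, and try 561 nm with 20 ms frames, triggered by your protocol. Look for separate spots that bleach in one step.

Use 500 ms steps, and check the underside's clamp speed with di-8-ANEPPS on a spare oocyte. If it lags, image near the footprint's edge.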